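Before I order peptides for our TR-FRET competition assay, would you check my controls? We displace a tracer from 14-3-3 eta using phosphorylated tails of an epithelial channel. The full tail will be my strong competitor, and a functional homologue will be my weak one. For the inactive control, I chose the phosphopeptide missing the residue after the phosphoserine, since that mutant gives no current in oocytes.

Use unphosphorylated peptide as the inactive control. Your deletion may compete better than the homologue, with a Kd only around 3 to 25 times its parent's. Oocytes must phosphorylate the tail, and the deletion can hinder that too, so absent current overstates what a ready-made phosphopeptide loses. Evidence for this range is limited, so run complete displacement curves for all three, extending the deletion's series at least 25-fold beyond the parent's. To explain the current, measure oocyte phosphorylation separately on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine lanes.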